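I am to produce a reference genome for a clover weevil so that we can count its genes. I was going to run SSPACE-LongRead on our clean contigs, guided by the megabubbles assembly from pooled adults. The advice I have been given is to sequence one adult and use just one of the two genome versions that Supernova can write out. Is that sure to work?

My original route can leave most BUSCO genes falsely duplicated, clean contigs or not. Will one pseudohap2 file from one adult do better than megabubbles? Yes, it cuts duplication sharply and keeps BUSCO completeness. Choosing one animal over a pool is advice without a matched test behind it.

I can't assume every spare allele will be gone, since some species keep about a tenth of BUSCOs duplicated. I'll use that file as the reference and check duplication, half-depth regions and length against the adult's k-mer estimate. I'll run Purge Haplotigs if alleles remain, and recheck after purging or scaffolding.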